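When two routes lead to one outcome, you can close an important one and see surprisingly little change. Take protein export from the Golgi, the cell's dispatch centre. Disable the sorting factor AP-1, and fluorescent cargo drains away at about the usual speed, because it escapes through tubules that depend on microtubules. Disrupt the microtubules too, and the defect appears. Any measurement that records only the end result is open to this confusion.

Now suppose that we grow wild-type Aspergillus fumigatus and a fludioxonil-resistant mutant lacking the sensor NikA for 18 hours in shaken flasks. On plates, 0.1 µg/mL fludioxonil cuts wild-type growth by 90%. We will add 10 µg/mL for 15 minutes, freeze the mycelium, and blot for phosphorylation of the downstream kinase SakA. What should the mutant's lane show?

We have removed one input and are watching a shared output, so anything else that feeds it can cover for the loss. NikA corresponds to the sorting factor, and the phosphorylated band to the emptying Golgi. What might open another way in is our dose, a hundred times the concentration that inhibits growth by 90%, the IC90.

Expect the mutant to respond, which could persuade you that NikA hardly matters. Analogy alone wouldn't tell you the threshold, but in these cultures signaling needs NikA at one and ten times the IC90, and partly bypasses it at a hundred times, resistance notwithstanding.

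Unlike the tubules, this bypass has no known mechanism to block, so we work on the dose. Give both strains vehicle and 0.1, 1 and 10 µg/mL. Compare each with its own vehicle control, and judge dependence at the lowest doses that clearly activate wild type.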